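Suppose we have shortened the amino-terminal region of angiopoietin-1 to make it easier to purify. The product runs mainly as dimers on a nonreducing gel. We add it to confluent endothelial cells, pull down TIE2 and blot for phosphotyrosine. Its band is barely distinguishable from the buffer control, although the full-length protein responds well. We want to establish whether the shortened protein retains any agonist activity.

Let junctional receptors supply a fraction f of the baseline signal, and let the ligand raise only that portion k-fold. The lysate then changes by

(1 − f) + fk = 1 + f(k − 1).

If f were 0.05, a fivefold local rise would read as just 1.2-fold. Recovering k requires f near 1, which means measuring junctions alone. Receptor accumulation also raises local signal, so we must normalize. Therefore, co-stain confluent cells, outline their contacts, and divide background-subtracted phospho-TIE2 by total TIE2 there. A ratio reproducibly above vehicle shows activity.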